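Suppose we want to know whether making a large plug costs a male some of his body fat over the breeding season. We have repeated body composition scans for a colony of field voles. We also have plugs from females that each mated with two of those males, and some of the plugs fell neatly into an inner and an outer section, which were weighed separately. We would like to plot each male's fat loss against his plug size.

Take plug size from a separate single mating, after at least a week's rest. For the divided plugs, enter both males' values as missing and report how many cases you dropped. Why? A neat break can fall within the second male's deposit, leaving the inner section a mixture. Allocating sections by mating order would shift first males rightwards on your graph and second males leftwards, which could create or conceal an apparent cost. This rests on limited evidence from bank voles, so isotope-label one rival if you want to check your own species.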